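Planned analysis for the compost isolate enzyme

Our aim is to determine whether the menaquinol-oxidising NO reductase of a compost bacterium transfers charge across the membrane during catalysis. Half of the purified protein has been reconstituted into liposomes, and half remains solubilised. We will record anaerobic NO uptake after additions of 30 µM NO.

Each ionophore will first be compared with solvent on the solubilised half, which cannot sustain a gradient. This enzyme's sensitivity is unknown, and direct inhibition by valinomycin could cancel the stimulation expected from uncoupling. Liposomes will therefore receive a single protonophore shown to be non-inhibitory, initially 10 µM CCCP. We will report uncoupled rate divided by coupled rate, reading separate traces as each passes 8 µM NO. Opening slopes will be excluded because abundant NO can suppress uncoupled activity preferentially. A ratio near 1 will not by itself establish electroneutrality.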